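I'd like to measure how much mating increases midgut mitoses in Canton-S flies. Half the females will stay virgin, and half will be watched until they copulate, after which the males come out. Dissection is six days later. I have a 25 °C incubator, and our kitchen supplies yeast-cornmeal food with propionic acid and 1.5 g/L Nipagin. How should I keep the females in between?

Failed mating is the common fear, but you'll be watching every pair. The less obvious difficulty is that one group will acquire a population of housemates. Anything that maintains the environment for only one arm of an experiment leaves the other exposed, however carefully you match the supplies.

Larvae probably do such maintenance, by churning the food and holding back microbes. Virgin vials can become slimy on a recipe like yours, and microbial stress sets intestinal stem cells dividing. Your baseline would then be too high, and you would underestimate the mating response or miss it.

Let a trial with virgins decide the husbandry. Pick a density, say fifteen per vial, and a transfer interval, and keep them that way for six days at 25 °C. Examine the surface daily for a sticky sheen. If it stays clean and mitoses are few, the kitchen's food will do.

If film develops, ask for 3 g/L Nipagin for both groups, with the same amount of solvent. This is a working figure from laboratory experience, so make sure that survival and egg laying hold up. Move both groups every two days, or daily if film persists. In the real experiment, log each surface at transfer, drop slimy vials under a rule set beforehand, and report how many each group loses.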